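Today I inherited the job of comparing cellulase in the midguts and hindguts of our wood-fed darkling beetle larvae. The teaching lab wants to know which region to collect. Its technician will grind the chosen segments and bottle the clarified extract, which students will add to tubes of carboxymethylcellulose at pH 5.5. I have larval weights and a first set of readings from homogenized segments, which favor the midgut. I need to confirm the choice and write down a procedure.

The main thing is to homogenize each segment whole, just as the technician will, so that my samples represent what goes into the bottle.

I would separate contents from wall if the question were where a larva can digest swallowed wood. In that case, enzymes in the midgut tissue could inflate the result, because the peritrophic membrane keeps wood away from them. Here, though, the substrate meets the extract in a test tube. Enzyme released from the wall has the same access as enzyme from the lumen, and both are useful to the class. The ordinary comparison is the right one.

1. I will weigh the larvae for several replicates, using two per replicate if they are small.
2. I will remove the midgut and the entire hindgut with their contents, and put each region into a measured volume of the technician's cold buffer.
3. I will grind them by the technician's method, spin at 20,000 × g for 10 minutes at 4°C, and record each supernatant's volume. We will use the same spin for the class batch. The pellets will be thrown away then, so their activity does not belong in my yield.
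4. I will assay with carboxymethylcellulose at pH 5.5 and classroom temperature, alongside glucose standards and blanks for extract and substrate. I will dilute as needed to keep sugar release linear with time.
5. I will multiply µmol of reducing sugar per minute by the ratio of total extract to assayed volume, then divide by the mass of larvae used.
6. I will compare the regions within each replicate and recommend the one with the higher yield.

If the midgut stays ahead, we will collect midguts. I will describe the result as extractable activity under class conditions, and note that this substrate mainly reports endoglucanase.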